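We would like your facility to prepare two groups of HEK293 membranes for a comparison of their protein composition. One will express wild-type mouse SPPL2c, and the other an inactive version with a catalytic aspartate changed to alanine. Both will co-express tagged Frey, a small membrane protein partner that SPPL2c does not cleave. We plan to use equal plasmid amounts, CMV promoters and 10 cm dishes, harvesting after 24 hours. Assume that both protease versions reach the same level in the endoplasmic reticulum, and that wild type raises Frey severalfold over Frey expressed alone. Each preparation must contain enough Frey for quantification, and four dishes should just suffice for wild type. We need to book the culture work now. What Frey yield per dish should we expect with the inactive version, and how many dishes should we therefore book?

The tempting expectation is equal yield: Frey is not cleaved, so losing catalysis should not matter. However, the wild-type yield depends on a severalfold boost, and the question is whether the mutant retains whatever produces it.

Equal plasmid amounts and promoters should give similar Frey synthesis. Once inserted into the endoplasmic reticulum, Frey can bind a partner, leave the compartment or be degraded. The simplest explanation for the boost is that binding to SPPL2c protects an otherwise short-lived protein. Poor expression or mislocalization of the mutant is excluded by assumption, and membrane recovery should be similar. Relief from cleavage cannot raise the yield, since there is no cleavage to relieve.

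That leaves binding, which equal protease abundance does not guarantee. If Frey contacts an outer surface, the substitution should be harmless. Inactive proteases also often retain their substrates. But the catalytic aspartates of SPPL2c lie within the membrane, and a small, uncleaved membrane partner could well occupy that cavity as an inhibitor would. Its binding could then depend on the very aspartate being removed. Nothing stated excludes this, and unprotected Frey would be degraded before harvest, falling toward its level when expressed alone.

Four dishes leave no margin for even a partial loss. Taking "severalfold" as fourfold for illustration, complete loss of protection would give one quarter of the yield per dish and require 4 × 4 = 16 dishes. A threefold or fivefold boost would require 4 × 3 = 12 or 4 × 5 = 20. Spare dishes cost much less than an unquantifiable preparation.

The booking should therefore be four wild-type dishes and sixteen mutant dishes, with the latter adjusted to four times the actual boost if that is known. The planning expectation is a yield near that of Frey alone, roughly a quarter of wild type. Loss of protection is an inferred risk and equal yield remains plausible, so confidence is modest in that yield but good that the booking will suffice. The preparations should be compared at equal membrane protein, so that pooling does not conceal a real difference in Frey.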